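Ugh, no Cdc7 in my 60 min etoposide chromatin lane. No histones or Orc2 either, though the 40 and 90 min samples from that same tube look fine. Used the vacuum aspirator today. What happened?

You most likely sucked up the pellet. Histones and Orc2 should be there whatever etoposide does to Cdc7, and the good 40 and 90 min samples show that the reaction was fine. Chromatin pellets are tiny, nearly invisible and easily lost to a vacuum line.

To check, look at the Ponceau stain and run any leftover 60 min sample beside a good one.

- If it is still blank, the chromatin was lost during isolation. It is worth rinsing the original tube with a little hot sample buffer in case the pellet never dissolved.
- If the bands appear, it was a loading or transfer problem, and you can simply rerun the set. A bubble is unlikely to erase proteins of such different sizes.

Treat that lane as missing data, and repeat the time course if you need the 60 min point.

Next time, spin in a swinging bucket rotor, or point the hinges outward so you know where the pellet is. Use the vacuum only for the upper layers, then remove the last 50 to 100 µl by hand with a gel loading tip against the opposite wall, leaving a few microlitres behind. Keep that last bit of supernatant until the samples are in buffer, so you can respin it if a pellet lifts.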